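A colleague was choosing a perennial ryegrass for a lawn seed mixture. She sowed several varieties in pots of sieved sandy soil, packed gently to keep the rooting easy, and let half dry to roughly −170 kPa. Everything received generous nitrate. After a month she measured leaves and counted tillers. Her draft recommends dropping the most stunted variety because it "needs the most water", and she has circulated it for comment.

The draft shows sensitivity to soil drying, but it does not establish a need for water. Gentle packing only ensures easy rooting while the soil is wet. Resistance in sandy soil can roughly triple with this much drying, approaching 1 MPa. Wheat makes shorter leaves and fewer tillers at 0.75 MPa despite abundant water and nitrate, so her rejected variety may simply react most strongly to hard soil.

She should first test wet and dry pots with a 2 mm, 30° cone penetrometer. If they differ substantially, she should grow the varieties in sand columns standing in nutrient solution, keeping the water table 30 cm below the top. A 14 cm disc carrying about 17 kg supplies the impedance, and foam dummies serve as controls. If the same variety again has the lowest leaf length relative to its control, hardening is the likely explanation.

That test matters because the evidence from young wheat may not transfer to ryegrass. Meanwhile, she should replace "needs the most water" with "is most sensitive to moderate drying, possibly through soil hardening".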